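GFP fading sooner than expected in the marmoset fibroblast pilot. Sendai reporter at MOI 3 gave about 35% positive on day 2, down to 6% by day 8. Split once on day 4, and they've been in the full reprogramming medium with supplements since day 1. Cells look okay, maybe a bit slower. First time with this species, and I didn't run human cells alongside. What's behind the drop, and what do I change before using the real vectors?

Most likely the marmoset cells are suppressing the vector through interferon while uninfected cells overgrow them. Sendai GFP normally lasts well beyond one split. Run a small comparison, with human fibroblasts alongside, counting cells and GFP on days 2, 4 and 8.

1. Add 200 ng/mL B18R or 1 µM ruxolitinib from transduction. Rescue implicates interferon, and ruxolitinib is less dependent on species.
2. Compare plain fibroblast medium, since a supplement could be impairing replication or growth. If GFP holds, delay reprogramming medium until day 7. Omit CM272 altogether if present, as it can abolish human Sendai reprogramming, probably by inducing interferon genes. Other G9a or DNMT inhibitors might do likewise, so test them separately.
3. Try MOI 10 and 20, because 35% is low for delivering several vectors together.

Verify the incubator is no warmer than 37°C, as some Sendai backbones are temperature sensitive. If nothing sustains GFP, use episomal plasmids or repeated mRNA transfection.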